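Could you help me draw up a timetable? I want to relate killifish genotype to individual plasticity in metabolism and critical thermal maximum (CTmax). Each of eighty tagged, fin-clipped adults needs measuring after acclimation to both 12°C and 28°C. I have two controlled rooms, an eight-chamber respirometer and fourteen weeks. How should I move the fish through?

Reusing animals makes one treatment the background to the next, and bodies don't necessarily reset when conditions change. Even seedlings held for extra days in assay wells show weaker daily rhythms afterwards, though nobody knows why.

For killifish, the stay that matters is the warm one. Warm acclimation and testing leave CTmax about 1°C higher and metabolism lower after four cold weeks, possibly through slow acclimation or heat hardening. The reverse sequence has no detectable effect. Starting half warm would shrink their CTmax plasticity and inflate their metabolic plasticity, blurring genetic associations.

Counterbalancing cannot cancel that, so give all experimental fish four weeks at 12°C, test them, and repeat after four weeks at 28°C. Measure metabolism before CTmax, and reserve constant-temperature controls for time and retesting effects. If some must start warm, try six to eight cold weeks and estimate order effects at each temperature separately.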